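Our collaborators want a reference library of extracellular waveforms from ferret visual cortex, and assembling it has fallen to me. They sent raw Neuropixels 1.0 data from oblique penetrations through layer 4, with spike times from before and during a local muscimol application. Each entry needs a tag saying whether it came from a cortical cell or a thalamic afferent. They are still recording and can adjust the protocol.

These tags will be reused, so I cannot simply equate suppressed with cortical. In mice, muscimol in cortex can take away some four fifths of an afferent's spikes. If ferrets are similar, that shortcut would fill my cortical category with axons.

The useful question is which units keep talking once their neighbors have gone quiet. I will find the thoroughly silenced channels, discard units that changed shape, and express each drug rate as a fraction of baseline. A unit holding on to a fifth among cells holding a percent or two interests me, though I have no tested cutoff.

It also needs the afferent shape. Keeping the small, messy clusters, I will average raw traces across the shank and search for a sharp spike with a later peak that outlasts 1 ms and reaches more than 10 channels. Both features together get a provisional tag, and disagreement gets none.

Reports from different labs conflict, and my numbers are mouse numbers. I will ask for geniculate silencing after muscimol, then check that the provisional afferents really stop.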